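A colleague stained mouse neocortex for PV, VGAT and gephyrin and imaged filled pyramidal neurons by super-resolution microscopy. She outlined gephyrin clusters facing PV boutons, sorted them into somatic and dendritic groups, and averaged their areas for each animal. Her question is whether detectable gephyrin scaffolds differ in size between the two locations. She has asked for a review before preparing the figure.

These measurements arise wherever enough gephyrin gathers to stand above background. Some PV synapses fall short, particularly on somata, which distorts comparisons when gephyrin is used to count all synapses. Here, however, the detectable scaffold is itself the subject, so gephyrin is the right label and a receptor-based definition is unnecessary. She should proceed, applying the same segmentation to both locations, checking that reasonable thresholds agree, and comparing areas within animals. The figure's axis should read “gephyrin cluster area.”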